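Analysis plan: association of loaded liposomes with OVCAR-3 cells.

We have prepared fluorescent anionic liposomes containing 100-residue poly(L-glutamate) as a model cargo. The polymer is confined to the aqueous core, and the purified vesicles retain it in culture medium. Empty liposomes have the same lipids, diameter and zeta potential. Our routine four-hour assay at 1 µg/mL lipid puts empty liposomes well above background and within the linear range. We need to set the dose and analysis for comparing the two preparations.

Use the routine dose of 1 µg/mL for both preparations, and make the usual amount of lipid.

Extra material would be warranted if the poly(L-glutamate) were densely attached by one end to the outer surface. Such chains probably form a hydrated brush, and they can lower association about tenfold even when charge is similar. That estimate rests on a single ovarian cancer line. Other surface coatings can raise the signal, including the same polymer adsorbed over poly(L-arginine), or anchored hyaluronan on CD44-rich cells. Our polymer is inside the vesicles and stays there. Cells meet the same lipid surface in both preparations, so no allowance for a coating is needed.

The analysis will proceed as follows.

1. Measure the fluorescence per microgram of lipid in each stock, since separate batches may differ in brightness.
2. Seed equal numbers of cells for untreated, empty-liposome and loaded-liposome conditions, with three wells each. Include cell-free wells to check for liposomes left after washing.
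3. Incubate for four hours, wash all wells identically, and read them with the same instrument settings. Confirm that cell number and viability are comparable.
4. Subtract the mean reading of untreated cells from each treated well, and divide by the brightness of the relevant stock.
5. Average the wells for each condition, then divide the loaded value by the empty value.
6. Run the assay on three separate days. Treat each day as one replicate, and report the geometric mean ratio with a 95% confidence interval calculated on the log scale.

We expect a ratio near one. A large departure will prompt checks of lipid concentration, dye content and aggregation. The outcome will be reported as cell association, because the reading includes both surface-bound and internalised liposomes.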